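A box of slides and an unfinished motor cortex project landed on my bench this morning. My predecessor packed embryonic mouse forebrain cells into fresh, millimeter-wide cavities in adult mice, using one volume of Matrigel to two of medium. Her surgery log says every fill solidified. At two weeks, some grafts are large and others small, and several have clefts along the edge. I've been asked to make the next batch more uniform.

These sections arise from crowded cells growing between supporting walls, so perhaps little matrix is needed and more hinders spreading. That explanation is untested, but 1:2 and 1:3 mixes can give just this unevenness and separation. Rather than stiffen her recipe, I'll dilute it to one volume of Matrigel in four of medium, which should still solidify despite probably missing the textbook firm-gel concentration. At 1:5, I'd expect less tissue, possibly with denser vessels. Experience elsewhere varies, so I'll run 1:3 and 1:5 alongside and inspect size, clefts and vessels at two weeks.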